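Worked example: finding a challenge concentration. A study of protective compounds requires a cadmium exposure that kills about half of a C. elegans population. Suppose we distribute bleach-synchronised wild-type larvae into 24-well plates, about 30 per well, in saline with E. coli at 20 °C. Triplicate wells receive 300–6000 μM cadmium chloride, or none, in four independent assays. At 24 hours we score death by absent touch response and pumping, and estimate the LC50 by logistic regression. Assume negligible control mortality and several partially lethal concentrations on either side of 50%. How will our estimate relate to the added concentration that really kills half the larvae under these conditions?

The estimate should fall close to the added concentration that really kills half the larvae, differing only by ordinary sampling and assay-to-assay variation.

Each concentration is tested on about 360 larvae, since there are 30 per well, three wells and four assays. Control mortality is negligible, so the deaths can be attributed to cadmium, and the independent assays show how much sensitivity varies between batches.

We might wonder whether assuming a logistic curve distorts the result. That would matter if we were extrapolating beyond the data or estimating an extreme value such as the LC1, where different models diverge. Here, several partially lethal concentrations lie on each side of 50%, so the observations themselves fix the crossing point. Any logistic, probit or similar curve that follows those points will give nearly the same midpoint.

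We can therefore report the fitted LC50, with a confidence interval reflecting the variation among the four assays, and use it as the 24-hour challenge concentration under the same conditions.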